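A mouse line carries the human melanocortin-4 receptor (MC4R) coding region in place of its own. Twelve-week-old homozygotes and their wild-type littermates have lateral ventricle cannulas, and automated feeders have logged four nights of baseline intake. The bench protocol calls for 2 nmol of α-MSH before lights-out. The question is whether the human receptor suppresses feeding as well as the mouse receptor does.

Model fractional suppression at dose d as d/(d + E), where E is the wild-type half-maximal dose. A k-fold less sensitive receptor gives d/(d + kE). Both approach one as d grows, so nanomole doses can erase the difference, even with the natural agonist.

Subtracting and differentiating puts the largest gap at d = √k × E. For k = 10, that gap is about half the maximum, shrinking to 5% at fiftyfold more agonist.

Therefore, compare genotypes near the lowest reliable wild-type dose, adding vehicle and a fivefold higher positive control. Try 40 and 200 pmol, piloting first because these amounts are provisional.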